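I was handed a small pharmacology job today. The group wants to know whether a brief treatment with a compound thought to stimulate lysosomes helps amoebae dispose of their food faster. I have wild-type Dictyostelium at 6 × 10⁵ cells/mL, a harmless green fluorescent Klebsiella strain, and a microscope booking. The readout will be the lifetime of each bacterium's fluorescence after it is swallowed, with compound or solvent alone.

What could a success look like? Cells this sparse should finish in roughly four minutes unaided, so I could overlook a useful compound. My first task is to make the solvent control take longer. I will try cultures at 2, 3.5 and 5 × 10⁶/mL, keeping the thinnest that gives a 15–20 minute half-life with ordinary crawling and feeding. The evidence for this density effect is narrow, so I need to see it here. Then I will split one such culture between compound and solvent, which matches density automatically. Any benefit I claim will be for dense cells.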